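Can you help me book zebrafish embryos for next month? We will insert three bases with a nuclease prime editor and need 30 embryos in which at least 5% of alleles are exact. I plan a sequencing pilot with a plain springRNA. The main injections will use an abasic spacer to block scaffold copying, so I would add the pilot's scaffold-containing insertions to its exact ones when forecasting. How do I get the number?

Leave the scaffold-containing reads out of your exact count. A spacer reduces them without detectably increasing exact insertions, so adding them would leave you short of embryos. A pegRNA with a 13–14 nt homology arm gives severalfold more exact insertions, likely by setting the second junction. Pilot it beside the springRNA, sequencing about ten embryos each. Find the fraction, f, whose exact reads reach 5% of all reads. With survival fraction s, you need roughly 30/(f × s) embryos. Book that many plus a margin, using the pegRNA unless the pilot favors the springRNA.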